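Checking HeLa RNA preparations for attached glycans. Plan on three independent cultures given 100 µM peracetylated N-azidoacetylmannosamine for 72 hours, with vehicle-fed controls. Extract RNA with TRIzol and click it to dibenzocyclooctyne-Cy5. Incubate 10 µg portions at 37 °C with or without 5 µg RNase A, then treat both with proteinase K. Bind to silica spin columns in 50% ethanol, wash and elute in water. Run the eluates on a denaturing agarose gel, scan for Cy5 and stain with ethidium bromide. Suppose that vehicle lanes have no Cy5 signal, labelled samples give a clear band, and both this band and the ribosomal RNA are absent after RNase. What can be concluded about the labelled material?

I start with what the vehicle lanes tell me. The signal depends on feeding the azido sugar, so it is unlikely to be free dye or nonspecific labelling of RNA. That points to a metabolically labelled glycoconjugate, probably sialylated, but does not identify what carries the glycan.

The tempting next step is to say that RNase removes the band, so the carrier is RNA. But I only see what survives a silica column after digestion, and RNase changes the conditions of that purification. One sample contains about 10 µg of intact RNA, while the other contains small fragments. A glycopeptide or other glycoconjugate that accompanies RNA through extraction could rely on that RNA to co-precipitate or adsorb in 50% ethanol. After digestion, it would pass into the flow-through, chemically unchanged.

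Could that remove a whole band? I think it could. The labelled material is probably a trace component, RNA is the bulk polymer present, and retention of small, hydrophilic molecules at this ethanol concentration can be marginal. The preparation also selects for contaminants that travel with RNA. Proteinase K does not exclude them, since it leaves glycopeptides, and the loss of ribosomal RNA only confirms that the enzyme worked. Even a true glycoRNA would lose its signal through the column discarding the released glycan, because RNase does not destroy Cy5.

I would therefore conclude only that the preparations contain an azido-sugar-labelled species whose recovery is RNase-sensitive. Covalent attachment to RNA is not established. To decide, I would run the digests directly without clean-up and examine the concentrated flow-through. I would also add unlabelled RNA after thoroughly destroying the RNase, checking that this RNA stays intact, or raise the alcohol concentration before binding. A band returning at its original position would indicate a recovery artefact, whereas loss or a clear shift without any clean-up would support an RNA-containing conjugate.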